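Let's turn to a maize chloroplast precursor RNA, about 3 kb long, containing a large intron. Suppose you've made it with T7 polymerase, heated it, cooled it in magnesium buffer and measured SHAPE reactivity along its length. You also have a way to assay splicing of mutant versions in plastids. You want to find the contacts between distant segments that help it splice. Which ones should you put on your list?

Think about what was missing from that tube. Chloroplast introns generally rely on proteins, and some contacts may last for just one step of splicing. Their strands can be reactive in your sample, so SHAPE-directed folding penalizes the very pairings you want. Asking for more suboptimal structures may never bring them back.

So fold the whole RNA again with the data switched off. Sample both folds, with no distance limit. Make three piles of long-range helices: shared, SHAPE-only and thermodynamics-only. Rank each pile by pairing probability and test the leaders of all three. Above all, keep a thermodynamics-only candidate even when a strand is reactive or paired locally.

Now mutate each side, and combine the mutations to restore complementarity. If each single splices at half the wild-type level, independent damage predicts a quarter for the double. Clearly more than half supports pairing.

This strategy has little validation, and both folds can miss contacts, so let those rescue experiments tell you whether it works for your intron.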